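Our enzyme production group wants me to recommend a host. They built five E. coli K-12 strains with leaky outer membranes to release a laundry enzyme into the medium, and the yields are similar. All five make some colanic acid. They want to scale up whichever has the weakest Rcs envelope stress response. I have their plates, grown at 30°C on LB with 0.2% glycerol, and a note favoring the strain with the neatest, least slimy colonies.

That neat strain could be the most strongly activated of the five. Colonies can look slimy mainly because polymer comes off the cells, and a host that keeps it attached can conceal a large response. I will tell the group that these plates leave the choice open. I cannot favor the slimiest host either, because the evidence is sparse and a causal link from activation to anchoring is only a hypothesis.

First, I will grow all five and the parent in the same medium at 30°C, taking exponential samples and stationary samples at 24 hours. Switching to 37°C or omitting glycerol could hide the behavior I need to see.

Next comes a trial spin of 1 ml at 3,300 × g for 10 minutes. Turbidity at mid-depth divided by turbidity before spinning tells me how much stays suspended. If resistance persists after dilution and added wild-type cells still pellet, viscosity is not the explanation. For such cultures I will extract RNA without discarding the liquid.

The deciding measurement is RT-qPCR of *wza* and *rprA*, each normalized to 16S rRNA and then to the parent. I will rank the phases separately.

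To account for the colonies, I will boil whole culture for 15 minutes, clarify it, digest nucleic acids and protein, and dialyze. The sulfuric acid and cysteine reaction, read near 400 nm against fucose standards, gives total polymer. An unboiled portion gets 30 minutes at 15,000 × g, and only its clear top zone goes through the same assay. I will not filter, since even free polymer can be caught at 0.45 µm. Cell-free fucose over total fucose gives the share shed, although broth may not mirror agar exactly.

Finally, I will check that a *wcaJ* or *rcsB* deletion eliminates both the slime and the poor pelleting. My recommendation will go to the host with the lowest transcript readouts in the phase used for production.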